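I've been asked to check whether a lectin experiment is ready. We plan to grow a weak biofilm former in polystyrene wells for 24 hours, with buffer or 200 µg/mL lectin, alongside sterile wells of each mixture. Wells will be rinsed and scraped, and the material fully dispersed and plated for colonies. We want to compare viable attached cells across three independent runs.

Plenty of protein and very little biofilm make me wonder whether the additive could produce a signal of its own, and a different one when cells are present. That can happen with crystal violet. Protein, probably by coating plastic, can stain more in sterile wells than in cultures, and subtracting those wells then gives false inhibition.

But that requires a measurement that responds to protein without cells. Ours is colony formation. Lectin left on the plastic can't grow into a colony, however much of it we scrape off, and no dye is involved anywhere. The sterile wells should give no colonies with either mixture, and serve simply to reveal contamination.

I'll approve the plan as written. We will plate serial dilutions, calculate colony-forming units per well, and compare lectin with buffer across the three runs.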